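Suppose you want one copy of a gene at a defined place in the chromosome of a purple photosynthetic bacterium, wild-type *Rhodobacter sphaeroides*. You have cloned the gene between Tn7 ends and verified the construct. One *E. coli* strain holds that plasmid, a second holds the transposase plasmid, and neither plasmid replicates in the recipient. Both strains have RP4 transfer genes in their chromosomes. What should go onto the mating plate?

You would naturally say those three strains, but that mixture can give you no colonies at all. Add a fourth, a counterselectable *E. coli* carrying a conjugal helper such as pEVS104. Yes, the donors already have transfer genes. The helper improves recovery anyway, and we do not know why. For substantially more integrants, first give the recipient a replicating pBBR1 plasmid expressing tnsABCD, so transposase is waiting when the transposon arrives. Afterward, grow without selection and screen for plasmid loss. The evidence is thin, so compare matings with and without each change yourselves.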